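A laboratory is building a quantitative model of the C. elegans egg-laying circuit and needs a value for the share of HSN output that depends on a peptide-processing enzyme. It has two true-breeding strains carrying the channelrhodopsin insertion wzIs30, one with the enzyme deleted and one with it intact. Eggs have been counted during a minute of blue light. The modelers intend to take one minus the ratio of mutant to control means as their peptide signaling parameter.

A ratio of egg counts can describe signaling only if both strains have properly built neurons. Two copies of wzIs30 disturb HSN development in a small percentage of worms, and a damaged HSN should evoke fewer eggs. This loss cancels in the ratio only when the strains are equally vulnerable. If the deletion increases vulnerability, the model will count faulty development as peptide signaling.

Obtain the parameter from animals with one copy, which normally have intact HSNs and respond well to light. Mate deletion males homozygous for wzIs30 to deletion hermaphrodites without it, and make the parallel cross with the enzyme intact. Keep all parents homozygous for lite-1(ce314) and lin-15(n765ts). Pick YFP-positive late L4 daughters, feed them all-trans retinal for 24 hours, and assay about 20 per group alongside no-retinal controls. Cross afresh each time, since selfing restores homozygotes.

Before calculating the ratio, examine HSN cell bodies, processes and vulval synapses in both genotypes. Persistent mutant abnormalities rule out a pure signaling interpretation. The effect of the damage on counts is unmeasured, so no correction factor can repair the existing data.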